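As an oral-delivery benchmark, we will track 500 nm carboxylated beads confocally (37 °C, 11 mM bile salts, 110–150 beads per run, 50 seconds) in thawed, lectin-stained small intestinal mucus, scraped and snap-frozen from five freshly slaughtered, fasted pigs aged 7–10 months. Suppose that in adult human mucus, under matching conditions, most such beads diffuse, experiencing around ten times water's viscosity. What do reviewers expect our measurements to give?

Let's put the scales side by side. A 500 nm bead in water at 37 °C diffuses at about 1.3 µm²/s, so ten times the viscosity gives about 0.13 µm²/s. Over 50 seconds, we expect roughly 5 µm of movement in the imaging plane, far above a localization error of tens of nanometres. Beads will leave a thin optical section within several seconds, but that still gives us many steps at ordinary frame rates.

Could the bile salts run out, leaving the beads sticky? Even at 0.1% beads by volume, we have only about 12 square metres of surface per litre. At roughly one molecule per square nanometre, coating it takes about 0.02 mM, against the 11 mM supplied. Mucus and its lipids will bind some too, but we have a wide margin.

Could our pig material be a tighter barrier than human mucus? Scraping brings along cells and DNA, which can trap beads, and freezing can disturb the network. To overturn the comparison, these would have to immobilize most beads or slow them severalfold. However, native intestinal mucus already contains shed cells and DNA, while gentle scraping, prompt collection and snap-freezing limit further change. At 7 to 10 months, our pigs also have mature intestines, with a MUC2-based network much like that of adult humans, and fasting reduces food debris. We would expect modest differences and patchiness from these sources.

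Reviewers should therefore expect results close to the human values. Most beads should diffuse, with approximately linear mean-square displacements, a diffusion coefficient around 0.1 to 0.15 µm²/s and a microviscosity of roughly 7 mPa·s, while a minority remain hindered or immobile. We would report the mobile fraction alongside its diffusivity, and agreement would support pig mucus as a human stand-in for these particles under these conditions.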